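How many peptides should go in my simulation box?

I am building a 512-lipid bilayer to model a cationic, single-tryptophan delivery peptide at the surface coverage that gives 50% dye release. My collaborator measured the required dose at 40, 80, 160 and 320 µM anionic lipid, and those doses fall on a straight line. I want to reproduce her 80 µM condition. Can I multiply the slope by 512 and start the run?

Numbers like these come from finding equally leaky samples and fitting P = x(L + W/K), where P is total peptide, L is lipid, x is bound peptide per lipid, W is water concentration and K is the partition coefficient. Binding is only inferred, so x and K are apparent even when the line is excellent. K can come out severalfold above the tryptophan value, and your box could represent the wrong coverage. How widely that happens is unknown, so ask your collaborator to check.

She should prepare dye-free vesicles at 80 µM with the half-release dose, matching buffer, temperature and incubation time. She then excites at 280 nm, records full emission spectra with stirring, and subtracts vesicle blanks. A known peptide concentration in buffer defines a log-normal free band. Each sample is fitted with that band, its position and width fixed, plus an adjustable bound band, which must be blue-shifted.

Free peptide F equals the reference concentration multiplied by the ratio of sample to reference free-band amplitudes. Put 512(P − F)/L peptides on your bilayer. Other conditions need their own spectra, because K can vary non-monotonically with both concentrations.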